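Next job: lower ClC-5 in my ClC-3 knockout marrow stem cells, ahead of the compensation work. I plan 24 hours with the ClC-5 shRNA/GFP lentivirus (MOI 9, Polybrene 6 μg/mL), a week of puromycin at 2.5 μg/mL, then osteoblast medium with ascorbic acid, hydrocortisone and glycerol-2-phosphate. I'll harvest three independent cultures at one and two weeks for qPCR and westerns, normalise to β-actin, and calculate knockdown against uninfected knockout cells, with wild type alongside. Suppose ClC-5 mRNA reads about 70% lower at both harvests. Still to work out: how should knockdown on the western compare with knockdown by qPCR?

Let's put the timing down first. Our harvests come about 15 and 22 days after infection. Even with a protein half-life of roughly three days, only a few percent of the original ClC-5 remains, so protein should have caught up with message.

Could the handling separate them? Polybrene perturbs membranes and puromycin disrupts translation, and our uninfected cells see neither. But Polybrene is long gone, resistant cells inactivate puromycin, and selection ends a week before the first harvest. Selection could leave a somewhat different cell population, which makes a non-targeting virus useful for the compensation work, but that should shift message and protein together.

What about the medium? Hydrocortisone changes transcription, ascorbate adds collagen to the total protein, and glycerol-2-phosphate promotes mineral deposition. All cultures receive them, and normalising to cellular actin largely removes dilution by matrix. Differentiation can alter actin, but we would need a twofold difference between groups to turn 70% knockdown into 40%, which is unlikely in the same medium.

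We should therefore expect the western to agree broadly with qPCR, showing roughly 70% knockdown at both harvests, with about a third of the uninfected knockout signal remaining. Readings of about 60–80% would count as agreement at western precision.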